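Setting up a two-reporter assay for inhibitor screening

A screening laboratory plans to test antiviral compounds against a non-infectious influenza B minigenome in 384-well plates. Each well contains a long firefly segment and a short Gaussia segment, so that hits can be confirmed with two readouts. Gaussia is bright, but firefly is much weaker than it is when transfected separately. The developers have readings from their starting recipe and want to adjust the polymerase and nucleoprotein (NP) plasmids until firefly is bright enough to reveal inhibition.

A screen needs light well above background, and a better balance between reporters does not guarantee it. When polymerase is increased and NP is not, expression can decline, with the longer template suffering most. The normalised ratio may rise all the same, so selecting on that ratio can deliver the dimmest recipe on the plate. Optimise without compounds as follows.

1. Make the main candidate a proportional increase in all three polymerase plasmids and NP. Compare it with the starting recipe, more NP only and more polymerase only, keeping the DNA mass equal. Retain the joint increase even if NP by itself has no effect, because an adequate supply can become inadequate as polymerase rises.
2. For every recipe, transfect replicate wells with each segment singly and with the two combined. Add background wells.
3. Convert each raw reading to a fold change over the same reading in the starting recipe.
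4. Within each recipe, find R = (F combined / G combined) / (F single / G single), where F and G denote firefly and Gaussia. Competition favours Gaussia when R is less than one.
5. Trace any improvement in R back to its four components. Loss of firefly in the single wells raises R without helping the screen, and readings near background make R unstable.
6. Select a recipe only if raw firefly increases in the combined wells. Set plate acceptance limits from replicated runs of that recipe, since a fold gain in R is not a fold gain in light.
7. Assess transfection quality through starting-recipe wells, replicate consistency and preferably a reporter that does not need viral polymerase. The competing Gaussia segment is unsuitable, and low polymerase-only counts do not establish a fault.

These expectations come from a single experimental system, and the proposed NP shortage has not been demonstrated. The four-recipe comparison will show whether the pattern holds for your influenza B constructs.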